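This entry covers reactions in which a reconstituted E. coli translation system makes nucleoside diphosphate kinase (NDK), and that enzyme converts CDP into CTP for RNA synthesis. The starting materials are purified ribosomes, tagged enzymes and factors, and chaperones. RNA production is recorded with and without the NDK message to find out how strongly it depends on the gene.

The usual approach is simply to withhold purified NDK, but host enzyme in the other stocks can still make CTP and hide the gene's effect.

1. Omit trigger factor first. Its NDK activity can survive stringent repurification, and translation proceeds without it.
2. Locate other sources by incubating each stock with ADP and CTP and measuring ATP, before and after cleaning. Include controls without CTP, because myokinase needs only ADP.
3. Run the remaining tagged proteins over two affinity columns with stringent washes, since even trace impurities matter at micromolar concentrations.
4. Pellet ribosomes twice from buffer containing 0.33 M KCl and 1% Triton X-100 to strip adhering enzyme, then exchange them into low-salt buffer.
5. Test the assembled system against a blank and nanomolar NDK standards, and verify that the message stimulates RNA synthesis.
6. Expect some loss of yield, and retain less purified mixture for checking expression on gels.

These conditions come from a single laboratory, so judge them by assaying your own stocks.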